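# Reading supercoiling from AFM images of DNA catenanes

Small right-handed DNA catenanes deposited on mica with Mg²⁺ can look more open when negatively supercoiled and more clustered when nicked. Reading openness as relaxation then assigns the states backwards.

A closed ring conserves linking number but can trade writhe for twist, so crossings on a surface need not reflect supercoiling in solution. Even a small unlinked plasmid can lack most of its expected crossings after Mg²⁺ deposition.

One possible explanation for the reversal is that right-handed linking induces a positive loop, which folds the larger ring when nicked but is opposed by negative supercoiling. Alternatively, relaxed, entangled DNA may cluster because bunching its crossings frees the rest of the chain. Purification differences could also contribute.

The reversal is known for four-node Xer catenanes from p4CAT, with rings of about 1.3 and 0.4 kb. It shouldn't be assumed for other link geometries or deposition conditions. With any similar construct, include references by default, since they cost only a digest and a few scans.

1. Split one supercoiled preparation, nick half and mock-treat the rest. Clean both identically and verify them on a gel.

2. Deposit both the same way. For more open molecules to trace, apply about 5 ng DNA in about 20 µl of 10 mM Tris, 25 mM MgCl₂ for 5 minutes. This sacrifices writhe, and many catenanes stay clustered. To retain more writhe, deposit for 30 minutes in 20 mM HEPES pH 7.4, 3 mM NiCl₂. This gives more compact plasmids, which can still show under half their expected crossings.

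3. After either deposition, wash and image in the NiCl₂ buffer, scanning at 0.5–1 nm per pixel.

4. Score shape separately from topology, including untraceable molecules. One workable scheme counts crossing regions and their branches to assign open, taut, clustered, bow-tie or unclassified shapes.

5. If your conclusion depends on shape, blindly score about 100 molecules of each reference over three depositions.

The usual reading still holds for small unlinked plasmids, which, under the same deposition conditions, look more open on average when nicked. Gels with standards distinguish the two forms without adsorption. Knot or link type read from correctly resolved crossings also remains valid, because deposition cannot pass one duplex through another.

If your supercoiled reference is clearly more compact, keep the usual reading for that construct and protocol. If it is as open as the nicked one or more so, assign the states by gel, or test whether Ni²⁺ deposition distinguishes them.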